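How far can a prediction travel from the examples behind it?

Software trained to trace vessels in chick membranes and eye photographs can draw one thick vessel in fluorescent skin images as a mesh of small ones. Branch counts soar, possibly because the width and texture are unfamiliar.

In adult rat sensory cortex, slow brain waves reverse sign at a shallow depth. Using that landmark in two-week-old animals puts the electrode too high, because their immature middle layers leave a deeper current source dominant. In each case, the new subject is made to resemble the old.

Exercise

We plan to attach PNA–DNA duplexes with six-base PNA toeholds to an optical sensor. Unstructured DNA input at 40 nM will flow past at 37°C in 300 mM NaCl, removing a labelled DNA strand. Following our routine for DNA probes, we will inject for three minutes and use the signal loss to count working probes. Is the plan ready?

Solution

The injection time was chosen for a different kind of probe, and an inherited setting assumes that whatever governed it is unchanged. DNA probes correspond to the training photographs and the adult rats, while the PNA backbone is the unfamiliar feature. We should suspect that many good probes will remain unreacted and be counted as dead.

The analogies cannot give the size of the error. That comes from solution kinetics at this temperature and salt, where displacement from PNA has no plateau at six bases and only approaches 10⁵ M⁻¹s⁻¹ at ten. Even then, 40 nM input needs about ten minutes to reach 90%, or half an hour at a threefold slower rate.

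Order ten-base toeholds. Since a surface adds crowding and transport effects, first record an hour-long injection. Establish full signal loss separately by stripping a spare sensor, and choose the routine injection time from the measured approach to completion.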